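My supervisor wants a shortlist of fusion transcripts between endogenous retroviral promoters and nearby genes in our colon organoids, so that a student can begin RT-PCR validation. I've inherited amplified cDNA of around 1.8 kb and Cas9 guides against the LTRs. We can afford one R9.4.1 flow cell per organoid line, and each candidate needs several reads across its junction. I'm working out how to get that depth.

Even after phosphatase treatment, every cDNA molecule keeps two 3′ hydroxyls. These seemingly collect enough adapters to waste over half the pores, which would cost me the rarer fusions.

My shortlist therefore depends on closing those ends with ddGTP and terminal transferase before anything else. After inactivation and cleanup come dephosphorylation and cutting. Next I'll strip Cas9 off with protease, hoping to quadruple depth, then heat-kill the protease, tail and ligate. Evidence for this is narrow, so I want to see almost no adapter-state pores early on before trusting my coverage.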